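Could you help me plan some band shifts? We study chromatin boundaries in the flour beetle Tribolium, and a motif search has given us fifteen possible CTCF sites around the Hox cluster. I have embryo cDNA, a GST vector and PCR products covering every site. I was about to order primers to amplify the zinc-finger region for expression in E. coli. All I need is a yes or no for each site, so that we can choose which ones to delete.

Order primers for the entire coding sequence as well, and base any "no" on that protein. In Drosophila, CTCF's finger region can miss real sites that the complete protein shifts, so your plan might discard useful deletion targets. The evidence is limited and may not carry over to beetles, but running both constructs will tell you.

1. Express both as GST fusions and check their integrity by SDS-PAGE. Bacteria can make the complete fly protein in active form, so length alone should not deter you. Lower the induction temperature if you see breakdown.
2. Match molar amounts, using picomoles = nanograms divided by mass in kDa. Titrate around 0.2 µg of the long fusion with labelled probes of 150–250 bp.
3. Include GST alone, unrelated DNA and a site your protein is known to bind.
4. With clean controls, answer yes even if only the long fusion shifts the probe. Answer no only if it fails throughout a series that shifts the positive control.

Before making deletions, check occupancy in embryos separately.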